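When few cytokine-producing T cells stain for the surface protein CD161, it is tempting to decide that CD161-bearing cells barely responded. However, strong stimulation itself lowers surface CD161, probably by moving it inside. Adding the antibody after permeabilising the cells recovers at least some of the signal.

An experiment can thus change how detectable a cell is, and a method proven on unperturbed cells may fail on the ones of interest. Histology users should bear this in mind for requests like the following.

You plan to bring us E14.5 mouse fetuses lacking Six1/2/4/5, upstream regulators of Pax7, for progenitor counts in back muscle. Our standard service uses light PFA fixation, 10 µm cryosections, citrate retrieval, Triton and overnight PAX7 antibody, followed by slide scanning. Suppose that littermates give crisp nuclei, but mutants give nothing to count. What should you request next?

Your littermates are the equivalent of resting T cells, and the deletion, like stimulation, can reduce the marker available in each cell. Here the cause is probably lower production rather than relocation, so the cytometry fix doesn't transfer directly. Sending more fetuses through the same service would repeat the zero and make a reduced population look convincingly absent.

Ask instead for acetone permeabilisation, because citrate and Triton reveal PAX7 in controls but miss it in these mutants. We place rehydrated sections in acetone at −20°C for 10 minutes, air-dry them for 10 minutes, and block in 5% horse serum with 0.5% Triton. This step rests on limited observation, and its mechanism is unknown. Please supply adjacent mutant sections containing muscle for citrate alone, acetone alone and both, plus no-primary controls. We will choose by specific nuclear signal in the mutant and restain both genotypes accordingly.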